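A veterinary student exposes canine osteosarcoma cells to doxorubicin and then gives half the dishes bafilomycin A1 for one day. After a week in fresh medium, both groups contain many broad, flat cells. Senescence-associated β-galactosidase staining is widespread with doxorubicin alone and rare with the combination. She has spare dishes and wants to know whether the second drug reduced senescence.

This stain reports lysosomal enzyme activity, which can remain suppressed a week after bafilomycin is removed.

**Do pale dishes demonstrate less senescence?** No. Any definition requiring blue cells could miss most of those still arrested.

**What should she score?** She should count enlarged, p21-positive cells that remain negative after 24 hours of EdU, alongside cells above 4C DNA content, reporting fractions and numbers per dish.

**Does this apply to dogs?** That is unconfirmed. If stain and score agree after doxorubicin alone, but only staining collapses after bafilomycin, she should suspect interference.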